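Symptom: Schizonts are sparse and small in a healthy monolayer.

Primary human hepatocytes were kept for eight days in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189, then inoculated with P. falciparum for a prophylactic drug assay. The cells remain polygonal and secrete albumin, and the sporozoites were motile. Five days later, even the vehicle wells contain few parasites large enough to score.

Likely cause: This cocktail sustains differentiation but suits the parasite poorly. The separate benefits of three ingredients do not survive in the full mixture, and the reason is unknown.

Remedy: Restart with serum-free Williams' E plus B27. Add just one compound, choosing 0.5 µM IWP2 for size, 10 µM SB431542 for counts, or 5 µM DAPT for both. Confirm the diagnosis against base-only and cocktail wells using one donor and sporozoite batch. Judge by the schizonts, and accept a mixture only when it exceeds both the base and its best component.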